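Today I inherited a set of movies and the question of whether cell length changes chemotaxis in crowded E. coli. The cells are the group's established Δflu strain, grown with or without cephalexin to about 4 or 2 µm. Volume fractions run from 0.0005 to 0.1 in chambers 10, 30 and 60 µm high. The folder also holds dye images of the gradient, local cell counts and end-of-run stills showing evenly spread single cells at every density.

Can I treat this as a comparison of lengths? That goes wrong when cephalexin elongation boosts clumping through Antigen 43, making the long cells stickier too. But flu encodes that adhesin, and it is deleted in both arms here. The stills agree with the genotype. I have no reason to build another strain or delay, so I'll do the ordinary analysis.

First, I'll confirm the gradient from the dye images and convert local counts to volume fractions. Loading concentrations won't serve, since cells redistribute as they climb the gradient.

Second, I'll extract velocity fields, take their Fourier transforms and calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where A is the area of the image. The peak at high density defines q*, and the vortex size is π/q*. My measure of collective amplitude will be E(q*) less its dilute value.

Third, I need the swimming speed v₀ and motile fraction for every sample, as speed can change twofold across a density series. I'll use differential dynamic microscopy, keeping to the low-q plateau for the 4 µm cells. Higher q would make them look too slow.

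Fourth, I'll calculate the chemotactic coefficient as drift/(motile fraction × v₀²). Each condition gets scaled by its own dilute coefficient, so the advantage long cells have in isolation doesn't get counted as an effect of crowding.

Finally, I'll compare lengths at equal volume fraction within each chamber height and plot the scaled coefficient against amplitude. If both lengths fall on one curve, that will suggest that length changes the density dependence through collective flow.

I won't be alarmed if the long cells swirl less in the deeper chambers, or if the difference fades in the shallowest. Those expectations rest on little evidence, and these movies will test them. I can report the differences I find as effects of length over this range.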